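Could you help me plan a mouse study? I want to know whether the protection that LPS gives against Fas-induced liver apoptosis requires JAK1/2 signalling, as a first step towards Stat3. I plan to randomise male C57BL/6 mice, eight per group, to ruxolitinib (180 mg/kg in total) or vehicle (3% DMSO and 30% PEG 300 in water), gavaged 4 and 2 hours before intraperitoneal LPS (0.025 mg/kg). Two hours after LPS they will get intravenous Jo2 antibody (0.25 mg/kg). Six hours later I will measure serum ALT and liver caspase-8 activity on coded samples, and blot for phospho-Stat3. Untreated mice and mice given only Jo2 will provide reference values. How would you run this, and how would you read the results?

ALT reports hepatocyte leakage from any cause, so drug or solvent toxicity could mimic lost protection. It would need to approach Jo2 injury, typically thousands of units per litre, which is unlikely with two gavages and so little LPS. Nonspecific leakage also should not restore caspase-8 activity. Direct sensitisation to Fas is more plausible, although brief JAK inhibition is unlikely to mimic complete reversal by itself. A ruxolitinib plus Jo2 group will measure that contribution.

Phospho-Stat3 is harder to follow. Ruxolitinib clears quickly in mice, but your high dose should cover the two hours between LPS and Jo2. By harvest, ten hours after the last gavage, inhibition may have faded and injury itself may activate Stat3. A positive terminal blot therefore would not show that the drug failed.

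I would keep your doses and timing, give the Jo2 reference mice vehicle, and add ruxolitinib plus Jo2 and a small ruxolitinib plus LPS group. Take a few extra livers two hours after LPS, with and without drug, for phospho-Stat3 and total Stat3. Snap-freeze the same lobe, avoid haemolysis, dilute high-ALT sera, and sample any mice reaching humane endpoints early.

If LPS lowers ALT and caspase-8 activity, and ruxolitinib returns both towards the drug plus Jo2 values, protection requires JAK1/2 signalling. That is the outcome I would expect. Persistent protection despite suppressed early phospho-Stat3 argues against a requirement. Assigning the effect to Stat3 will then need a hepatocyte-specific deletion or knockdown.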